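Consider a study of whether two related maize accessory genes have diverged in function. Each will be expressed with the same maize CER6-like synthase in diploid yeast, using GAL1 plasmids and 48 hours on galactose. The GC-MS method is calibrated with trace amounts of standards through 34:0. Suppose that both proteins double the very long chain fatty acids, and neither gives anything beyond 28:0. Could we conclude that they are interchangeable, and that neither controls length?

The first objection is usually that the instrument might miss scarce long chains, but the trace calibration answers it.

More troubling is that two proteins would be called equal because they stop at the same point in the same assay. Whenever the shared conditions impose the stopping point, unlike proteins look alike. Their agreement feels like confirmation, although both measurements carry the same restriction.

Here the common stopping point, 28:0, is as far as the yeast gets unaided, and the common conditions are ones under which maize pairs raise output without revealing their ability to extend. Both proteins might lengthen chains, or one, or neither, and the chromatograms could look the same in each case. A real division of function could be written up as redundancy. All that would follow is that both increase amounts in this setting.

An accessory protein that seems to affect only quantity under GAL1 can yield new 30:0 when expressed from the constitutive GPD promoter on glucose for 72 hours. This is an empirical finding without a known mechanism, so the three conditions should be taken as a set. Rebuild both pairs on high-copy GPD plasmids and grow them at 30°C in selective glucose medium for 72 hours, in a diploid with its native elongase genes. Include empty vector, the synthase alone and each accessory protein alone. Compare the two proteins for total amount and for longest product separately, and repeat in another wild-type diploid before saying that they share a limit in yeast.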